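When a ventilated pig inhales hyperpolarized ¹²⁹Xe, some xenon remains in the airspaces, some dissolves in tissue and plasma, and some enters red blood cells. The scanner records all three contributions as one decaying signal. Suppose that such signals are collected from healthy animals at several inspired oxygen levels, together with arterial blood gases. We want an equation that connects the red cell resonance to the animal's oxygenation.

Begin with the signal. Each compartment contributes a damped oscillation, so fit their sum in the time domain, with Lorentzian gas and red cell terms and a Voigt term for tissue and plasma, called the membrane. Initialize from the averaged pig spectrum, since limits built around the human 218 ppm may exclude the answer.

Next, consider the reference. Let R and M be the true red cell and membrane shifts, and let e be an error in the gas position. We observe R − e and M − e, whose difference is R − M. Reference error therefore cancels in the separation. Because M stays near 197 ppm, a changing separation reveals a change in R.

Now choose the predictor. If R depended only on saturation S, then ΔR ≈ (dR/dS) × ΔS. Above 40% oxygen, ΔS is nearly zero, so R should be constant. Yet in pigs the separation appears to shrink from roughly 12 to 10 ppm on the way to pure oxygen. Even the direction is opposite to that in human blood. Hemoglobin differences might be responsible, but this is unproven. The predictor must be something that still varies, and arterial oxygen pressure, P, does.

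The slope is empirical. A fall of about 2 ppm while P climbs from around 180 to 390 mmHg is about 0.01 ppm per mmHg. Anchoring the lower end gives, within that range:

R ≈ 208.8 − 0.01 × (P − 180).

Wider ranges may follow R = a − b × ln(P).

Finally, these coefficients rest on little evidence, so estimate them afresh while varying only oxygen. Fix inflation, withhold gadolinium, shuffle the levels, allow about 20 minutes at each, and measure P just before acquisition. Regress R on P, using intermediate levels to detect bending and matching lobes for regional comparisons. The resulting equation describes healthy pigs and does not extend to other species or diseased lungs.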